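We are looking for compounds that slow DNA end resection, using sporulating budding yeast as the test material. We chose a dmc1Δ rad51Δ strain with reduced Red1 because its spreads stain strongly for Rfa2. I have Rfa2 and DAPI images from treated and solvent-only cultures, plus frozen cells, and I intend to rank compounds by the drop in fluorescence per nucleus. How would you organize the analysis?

Split the signal before ranking anything. Low-Red1 spreads are prone to large RPA clumps where DAPI is weak, and these arise without resection. They could hide a real inhibitor, while a compound that merely dispersed them would look like a hit.

Prepare matched rad50S cells, which break their DNA without resecting it, and use them to define clumps by size and low DAPI. For each treatment, count clump-bearing nuclei and separately measure chromosomal foci and tracks in all nuclei. That ranking remains provisional, so confirm shortened tracts on a hotspot Southern blot, quantifying breaks separately.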